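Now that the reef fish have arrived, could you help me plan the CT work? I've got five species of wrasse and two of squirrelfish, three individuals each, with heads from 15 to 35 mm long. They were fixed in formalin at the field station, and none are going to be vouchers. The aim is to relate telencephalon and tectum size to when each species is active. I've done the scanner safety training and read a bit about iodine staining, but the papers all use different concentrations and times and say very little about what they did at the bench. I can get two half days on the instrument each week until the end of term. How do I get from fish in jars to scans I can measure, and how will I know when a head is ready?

I'd stain everything in buffered Lugol's iodine, piloting one small and one large head first. Record body length and mass, remove the heads behind the gill covers, and rinse in phosphate buffered saline for two days. If they're now in ethanol, step them down to water first.

Remove both lenses before staining, as they absorb enough iodine to harden the beam and can cast streaks across nearby brain. Make a small cut at the corneal margin, snip the ligament and muscle holding the lens, and lift it out, leaving the eye cup in place. The skull can stay closed if stain reaches the brain in your pilots.

Use 1.25% iodine with 2.5% potassium iodide in 0.1 M phosphate buffer at about pH 7.2, since unbuffered stain turns acidic and shrinks brains. Give each head twenty times its volume, rock gently in the dark, and replace the solution twice weekly or whenever it pales. Allow roughly one to two weeks for small heads and three to five for large ones.

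Run a five minute scan each session. A head is ready when the brain's centre shows clear detail, with no dark core, and the tectal layers are distinct. Rinse briefly, wedge it with foam in a sealed, humid tube, and let it settle for half an hour.

Start around 80 kV with 0.5 mm aluminium, 1,500 to 2,000 projections and 10 to 20 micron voxels, framing the braincase. At about an hour each, 21 heads need three to four weeks of slots, so stagger the staining and mix species across batches.

Segment the pilots before staining the rest. Measure whole brain volume too, for scaling. If your only nocturnal species are the squirrelfish, activity is confounded with family, so try to add a cardinalfish or sweeper.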